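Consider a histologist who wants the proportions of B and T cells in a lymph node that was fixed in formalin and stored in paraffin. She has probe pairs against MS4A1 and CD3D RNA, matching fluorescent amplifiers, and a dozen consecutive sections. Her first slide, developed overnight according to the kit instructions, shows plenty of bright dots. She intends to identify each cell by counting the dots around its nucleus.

Some dots may be nonspecific, because hybridization chain reaction can accumulate background overnight at the usual 60 nM per hairpin. Cutting the time also weakens real signal in this autofluorescent material. She should instead try 6 nM, a 1:500 dilution of each 3 µM stock, while still amplifying for 12 to 16 hours. This reportedly lowers background and leaves dots countable enough for cell typing. Because support comes from a single laboratory, she should test 6, 20 and 60 nM beside probe-free controls, selecting the lowest that preserves detection of known positive cells.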